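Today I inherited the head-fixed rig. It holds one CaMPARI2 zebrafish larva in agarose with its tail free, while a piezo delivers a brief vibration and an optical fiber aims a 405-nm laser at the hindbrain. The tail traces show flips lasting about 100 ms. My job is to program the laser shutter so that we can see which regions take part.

Opening the shutter as the tail settles would be easy, but too soon. CaMPARI2 becomes most convertible well after a brief movement, and using a fiber won't remove that lag. Even starting at 250 ms should leave fainter, more erratic labeling than waiting 500-750 ms.

I'll open it 750 ms after each vibration, for 250 ms, over roughly 100 trials. Not every lab finds the same timing, so I'll first try 250, 500, 750 and 1,000 ms, keeping whichever labels my preselected regions most strongly and reliably against controls.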